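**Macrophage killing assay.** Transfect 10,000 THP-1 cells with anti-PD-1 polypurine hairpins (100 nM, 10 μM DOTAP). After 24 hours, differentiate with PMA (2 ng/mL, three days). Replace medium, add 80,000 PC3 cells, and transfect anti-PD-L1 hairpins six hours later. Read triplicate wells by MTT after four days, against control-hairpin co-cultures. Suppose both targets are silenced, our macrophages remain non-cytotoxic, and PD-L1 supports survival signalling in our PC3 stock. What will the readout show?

**Expected result.** Wells given the targeting hairpins should produce less formazan than the control-hairpin co-cultures. The obvious reading is that removing PD-1 and PD-L1 has released the macrophages to kill the cancer cells.

**What could undo that reading.** MTT reports the total reducing activity of the well, without showing why it changed. The anti-PD-L1 hairpins act directly on PC3 cells, so they could lower the signal with no help from macrophages. For that to matter, the cancer cells would have to depend on PD-L1 and supply a substantial share of the signal.

Both conditions are met. PD-L1 supports survival in this stock, and four days is enough for silencing to cause cell loss or slower accumulation. PC3 cells also outnumber the seeded THP-1 cells eight to one and can keep dividing, whereas differentiated THP-1 cells largely stop. The control hairpin accounts for general DNA and DOTAP toxicity, but it leaves PD-L1 intact and so cannot account for this effect.

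**Controls to add.** Transfect PC3 cells alone with anti-PD-L1 or control hairpins on the same schedule. In co-culture, test each targeting hairpin separately and both together, keeping total DNA and DOTAP constant. Include macrophage-only wells to estimate their contribution, and check that the controls remain within the linear range of the assay. With these macrophages, anti-PD-1 alone should do little, while anti-PD-L1 should lower the signal whether or not they are present. A claim of killing would require additional, macrophage-dependent PC3 death, preferably measured with a tumour-specific label and a death marker.

**Interpretation.** The MTT signal will fall, by an amount that depends on how strongly the cells rely on PD-L1. Because the macrophages remain non-cytotoxic, the fall reflects loss of the cancer cells' own survival signalling and should not be reported as macrophage killing.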